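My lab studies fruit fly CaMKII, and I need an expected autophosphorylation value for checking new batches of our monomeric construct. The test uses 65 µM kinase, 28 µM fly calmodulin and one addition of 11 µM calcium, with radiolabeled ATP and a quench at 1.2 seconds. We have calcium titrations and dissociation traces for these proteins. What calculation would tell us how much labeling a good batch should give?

Base your benchmark on the kinetics of each calmodulin lobe, with total calcium conserved. Your test offers too little calcium and time for much calmodulin to fill. Estimating the full form at equilibrium could set the target about a hundred times too high and make good batches look dead. That holds even after the severalfold reduction from letting only the full form bind.

Write rate equations for all nine lobe occupancies, on and off the kinase. Require calcium and kinase to strengthen each other's binding by the same factor, and use your dissociation traces to set the rates. Let occupied subunits pair, starting with phosphorylation at 1 per second for full calmodulin and 10 to 20 times less for a single full lobe. Read the output at 1.2 seconds, confirming that fully loaded species total no more than 2.75 µM.

Vary the uncertain inputs, particularly pairing affinity, to obtain a range. The hundredfold gap is a model estimate and fly constants may differ, so test a trusted batch before fixing a pass mark.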